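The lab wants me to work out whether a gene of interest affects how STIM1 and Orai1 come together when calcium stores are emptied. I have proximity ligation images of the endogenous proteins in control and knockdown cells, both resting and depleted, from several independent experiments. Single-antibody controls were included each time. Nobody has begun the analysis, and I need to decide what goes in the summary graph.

I should measure count, area and intensity, then choose the primary readout from our controls before examining the knockdown. Depletion clusters these proteins and can enlarge spots without adding any, so counting alone might conceal a response. Other groups' results conflict for untested reasons, which means checking in our cells.

I will hold the threshold constant within each experiment, keep large spots intact and divide each cell's positive area by its count to get mean spot area. The measure that most consistently separates depleted from resting control cells goes in the graph.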